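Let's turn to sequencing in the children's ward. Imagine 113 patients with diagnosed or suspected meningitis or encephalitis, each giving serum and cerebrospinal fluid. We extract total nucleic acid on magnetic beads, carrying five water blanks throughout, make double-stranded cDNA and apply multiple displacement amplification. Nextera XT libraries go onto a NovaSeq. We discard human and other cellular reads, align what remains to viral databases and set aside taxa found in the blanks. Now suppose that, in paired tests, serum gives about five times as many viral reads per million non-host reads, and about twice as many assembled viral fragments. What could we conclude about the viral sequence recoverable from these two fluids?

My first thought is that one fluid might simply give fewer reads, or lose more of them to human sequence. Inflamed cerebrospinal fluid can certainly be rich in leukocyte DNA. But the fivefold figure is already expressed per million non-host reads, so neither lower depth nor a larger human share would directly produce it. The fragment count is more exposed, because assembly improves with depth. I could subsample each pair to equal non-host depth, and the twofold gap might shift, but depth alone would not explain both measures favouring serum.

Next I wonder about the amplification. Multiple displacement amplification favours small circular DNA, such as the anelloviruses common in children's blood, and it amplifies reagent background when input is scarce, as it often is in cerebrospinal fluid. Removing taxa found in the blanks limits false viral hits, although residual background could still dilute the viral share. These effects could alter the ratio substantially, which would matter if I were estimating viral copies per millilitre. Here, though, I am asking what the same workflow recovers from each fluid, and the direction fits the biology, since cerebrospinal fluid is a protected compartment that usually holds little virus.

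I would conclude that, in these children and with this method, serum yields more recoverable viral sequence, with about five times the relative read abundance and twice the assembled fragments. I would not translate that into five times the viral load or twice the species, or assume that serum better identifies the cause of the neurological illness.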